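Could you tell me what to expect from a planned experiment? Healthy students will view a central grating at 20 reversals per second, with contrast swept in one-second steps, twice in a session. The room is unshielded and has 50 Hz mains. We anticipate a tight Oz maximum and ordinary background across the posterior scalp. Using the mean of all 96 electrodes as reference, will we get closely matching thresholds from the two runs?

Most people would ask about the unshielded room, but 50 Hz lies well clear of your response and the frequencies around it.

I'm more interested in where your zero comes from. A subtraction cancels only what both sides contain. When the comparison sites are mostly remote, they share little of either the target's signal or its local noise, so both come through. The reading is large without necessarily being easy to detect.

Your 96-electrode mean will spare the Oz response along with the posterior background, and can bring in forehead and jaw activity. Expect healthy amplitudes at high contrast, but faint steps that pass the significance criterion in one run and miss it in the other. You could mistake that scatter for unstable vision or an unusable method.

You are likely to do better by referencing to the mean of Oz, O1, O2, POz and Iz. With a response this concentrated, the cancelled noise can outweigh the lost signal, giving higher z-scores and more repeatable contrast thresholds. Including Oz does no harm: it becomes 0.8 × (Oz − mean of its four neighbors), an approximate Laplacian, and the 0.8 drops out of the z-score.

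Repair bad channels and confirm the tight maximum beforehand, then read thresholds from each student's best single electrode. Compare the two references by z-scores and run-to-run agreement, and expect the microvolts to fall.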